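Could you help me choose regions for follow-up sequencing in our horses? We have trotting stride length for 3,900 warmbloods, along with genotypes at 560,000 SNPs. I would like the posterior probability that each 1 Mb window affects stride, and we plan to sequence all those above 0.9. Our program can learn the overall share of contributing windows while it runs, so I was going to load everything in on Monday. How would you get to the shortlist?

Adding markers does not change how many windows contain causal loci. Yet at your density, with so few horses, a common-variance fit can push that share towards one, inflating your window probabilities. Per-window variances just return roughly your starting guess.

First estimate the share with a common variance on about 50,000 evenly spread SNPs, starting chains at 0.04 and 0.4. Lock in the posterior mean, run all 560,000 SNPs, and shortlist from that run. Only limited simulations support this, so confirm that you can recover a known share simulated on your genotypes.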